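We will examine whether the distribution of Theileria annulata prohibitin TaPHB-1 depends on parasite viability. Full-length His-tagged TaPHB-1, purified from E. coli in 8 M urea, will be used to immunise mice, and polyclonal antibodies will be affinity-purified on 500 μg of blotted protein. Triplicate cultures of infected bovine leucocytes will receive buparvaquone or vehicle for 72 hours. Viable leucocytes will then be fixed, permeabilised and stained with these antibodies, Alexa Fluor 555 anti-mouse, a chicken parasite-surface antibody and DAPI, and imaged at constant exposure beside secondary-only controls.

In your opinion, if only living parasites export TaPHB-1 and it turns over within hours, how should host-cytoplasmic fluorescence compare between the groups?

The comparison depends on how much of the cytoplasmic signal is really TaPHB-1. Prohibitins are conserved, and purification on the full-length antigen would retain any antibodies that also recognise bovine prohibitin, which secondary-only controls cannot reveal. However, mouse and bovine prohibitins are nearly identical, so the shared epitopes are largely self to your mice, and tolerance should favour parasite-specific ones. Host binding would have to supply most of the signal to hide the loss of exported protein. A modest mitochondrial background that shrinks the fold change is more likely, and staining uninfected bovine leucocytes would give you a rough measure of it.

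Buparvaquone also stops host proliferation and causes some apoptosis, which could alter cell size and staining. Examining viable cells removes much of that problem, and the remaining changes are unlikely to offset the near-complete loss of a protein. Timing is on your side as well: the drug disables schizonts over roughly the first day or two, leaving several half-lives for previously exported protein to decay.

On your assumptions, I would expect host-cytoplasmic Alexa Fluor 555 fluorescence to be clearly lower after buparvaquone, while vehicle-treated cells keep their signal. It should fall towards the level of uninfected cells, which may sit somewhat above the secondary-only control. Measure it outside the nucleus and the parasite, using DAPI and the surface antibody as masks, because schizont remnants may still stain.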